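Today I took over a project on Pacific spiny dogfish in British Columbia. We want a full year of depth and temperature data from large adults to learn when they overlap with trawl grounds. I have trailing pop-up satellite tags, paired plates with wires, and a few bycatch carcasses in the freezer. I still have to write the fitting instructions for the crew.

Staying well behind the spine is tempting, but in spurdog, wires held only by muscle can pull out after six or seven months. I will have the crew mount the plates forward, with the front wire crossing the cartilage at the base of the first dorsal spine and the rear wire parallel in muscle.

This is untested in my species, and only lightly supported in spurdog. I will dissect a matching carcass to find the cartilage and a route clear of the hard spine and backbone, then watch recaptures for shifted wires.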